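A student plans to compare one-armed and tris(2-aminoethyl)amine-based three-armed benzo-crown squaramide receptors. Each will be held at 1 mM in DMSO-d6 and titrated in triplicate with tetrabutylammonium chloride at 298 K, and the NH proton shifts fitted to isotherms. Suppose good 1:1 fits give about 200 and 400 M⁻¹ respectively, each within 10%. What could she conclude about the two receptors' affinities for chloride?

The constants differ twofold, and their ranges, about 180–220 and 360–440 M⁻¹, are well separated. Both come from the same solvent, temperature and chloride salt, so they can be compared directly.

Squaramides can hydrogen-bond to one another, which could compete with chloride binding. To matter, this would have to tie up a substantial fraction of receptor at 1 mM, requiring a dimerisation constant of roughly 100 M⁻¹ or more. That is unlikely in DMSO, a strong hydrogen-bond acceptor present at about 14 M. The good 1:1 fits also give no reason to invoke another equilibrium.

The free-energy difference is therefore −RT ln 2, or about −1.7 kJ/mol. Since three independent arms could give roughly a threefold gain on statistics alone, this increase does not demonstrate that the arms cooperate.

She can conclude that both receptors bind chloride modestly under these conditions, and that the three-armed receptor binds about twice as strongly per molecule.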